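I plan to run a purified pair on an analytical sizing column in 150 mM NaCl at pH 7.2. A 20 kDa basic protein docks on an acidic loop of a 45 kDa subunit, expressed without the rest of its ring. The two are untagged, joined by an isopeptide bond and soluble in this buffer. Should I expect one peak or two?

Docking by charge makes me ask whether the pair can survive the trip, since fractionation often takes apart feeble associations and makes partners look unrelated. Salt dampens electrostatic attraction while the column spreads the proteins out. A complex of this kind can be intact at 5 mM NaCl and largely gone at 10 mM.

For that to happen, the partners must be free to leave each other. Your isopeptide bond is covalent, and neither salt nor dilution will break it. Even if the charged surfaces let go, the chains travel together. Keep your 150 mM buffer and expect one main peak containing the 65 kDa species, with its exact position depending on shape.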